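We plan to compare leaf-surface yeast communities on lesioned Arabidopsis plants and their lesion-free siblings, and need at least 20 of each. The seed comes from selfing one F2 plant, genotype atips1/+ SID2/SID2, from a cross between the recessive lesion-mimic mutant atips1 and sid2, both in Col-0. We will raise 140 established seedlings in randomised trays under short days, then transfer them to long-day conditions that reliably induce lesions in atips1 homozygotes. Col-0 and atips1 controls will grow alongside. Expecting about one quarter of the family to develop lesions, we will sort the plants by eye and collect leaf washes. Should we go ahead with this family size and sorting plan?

We start with the parent. It is heterozygous for atips1, so selfing gives one quarter homozygous mutants, one half heterozygotes and one quarter wild type. The cross involved sid2, which matters because loss of salicylic acid synthesis can suppress atips1 lesions. But this plant is SID2/SID2, so none of its progeny inherit the suppressor. Both parents were Col-0, so we have no accession differences segregating to modify the phenotype either.

Next we check the numbers. From 140 plants we expect 35 with lesions and 105 without. The binomial standard deviation is the square root of 140 × 0.25 × 0.75, or about 5.1. Falling below 20 lesioned plants means landing about three standard deviations under the mean, a chance of roughly one in a thousand. The lesion-free group is in no danger. Mutant seedlings might establish somewhat less well, but we are counting established plants, and even if their share fell to one fifth we would expect 28 and reach 20 more than 95% of the time.

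Then we ask whether sorting by eye gives us the right groups. Short days let the mutants grow before lesions appear, and our long-day conditions reliably induce them, so few homozygotes should be hiding among the healthy plants. The atips1 and Col-0 controls will show whether induction worked in this run and what each class looks like. The lesion-free group will be about two thirds heterozygous, but the mutation is recessive and our comparison is defined by lesions, so genotyping would add little. Randomised trays keep position and local yeast exposure from systematically favouring either group, and siblings share a seed parent.

The risk of running short or materially missorting the plants is small, so we go ahead with 140 seedlings and sorting by eye as planned.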